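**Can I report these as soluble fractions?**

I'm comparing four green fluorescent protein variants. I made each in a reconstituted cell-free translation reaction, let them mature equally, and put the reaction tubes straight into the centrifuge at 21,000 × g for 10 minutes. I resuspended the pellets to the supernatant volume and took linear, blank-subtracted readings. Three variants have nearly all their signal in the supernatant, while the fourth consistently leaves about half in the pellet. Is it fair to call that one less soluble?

**Best answer**

Yes, it is. A bright supernatant can mislead when cells have been opened by sonication. Fluorescent proteins can keep glowing inside aggregates, and ultrasound may break those into pieces that stay suspended. In that situation, with E. coli, you would judge solubility by extraction in a mild detergent such as B-PER instead. Labs disagree about that effect, so anyone sonicating should check it by lysing a split culture both ways.

Your reactions were cell-free and went directly into the centrifuge. Nothing sonicated the aggregates, and there were no unbroken cells to brighten the pellet. You have no reason to add an extraction step.

Go ahead and calculate supernatant/(supernatant + pellet) for each variant, and report it as the soluble fraction of fluorescent protein under your reaction and spin conditions. The fourth ranks lowest, and the others are tied unless their differences exceed replicate variation. As usual, confirm that the fractions add up to an unspun sample, run a gel to account for dark protein, and use size-exclusion chromatography if you want to claim a monomer.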